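In a buffer containing 0.75% CHAPS, a protein can melt roughly ten degrees below its published detergent-free value. The detergent is there for solubility, but probably also stabilises the oily surfaces exposed by unfolding, making an apparently safe incubation too warm.

Acetate raises a related difficulty in assays of transport vesicles, the cell's delivery packets. Plentiful in the standard buffer, it occupies a site that selects cargo and possibly reduces how much is loaded. Neither additive is the subject of the experiment, yet each is abundant enough to affect it.

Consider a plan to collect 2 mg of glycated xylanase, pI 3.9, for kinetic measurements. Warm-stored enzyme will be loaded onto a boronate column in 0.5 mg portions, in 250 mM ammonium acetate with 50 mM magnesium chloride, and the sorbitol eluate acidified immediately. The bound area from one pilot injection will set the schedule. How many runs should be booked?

The arithmetic depends on a yield obtained in one strong, unexamined medium. Wherever a supporting component is in vast excess, its minor interactions can become part of the measurement. Here the salts take the place of detergent or acetate, and what they alter is selectivity. For this enzyme they increase capture, admitting unglycated molecules, possibly through charge screening. The pilot would promise too much, too few runs would be booked, and the kinetics would describe a mixture.

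Settle the buffer before the calendar. Use 100 mM ammonium acetate at pH 8.6 without magnesium, and test neighbouring concentrations for the lowest repeatable binding of unstressed enzyme. Elute with 400 mM sorbitol. Check both fractions by intact mass, since a stress-induced variant 18 Da lighter can bind even then. Finally, divide the target by the glycated mass recovered per run: if that were 0.125 mg, book sixteen runs.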